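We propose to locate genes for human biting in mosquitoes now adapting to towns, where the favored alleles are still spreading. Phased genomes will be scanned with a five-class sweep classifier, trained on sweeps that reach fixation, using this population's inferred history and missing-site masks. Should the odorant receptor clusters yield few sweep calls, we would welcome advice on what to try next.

Most reviewers would blame an unrealistic demographic model, but yours is already fitted to this population. My concern is that the detector learns one stage of a process and is applied to another. Features needed for recognition can differ between stages, so an abundant target may go unreported. An antibody can likewise detect a receptor's immature form yet, for unknown reasons, miss the mature majority.

Here the unfamiliar stage is the unfinished sweep. Such classifiers can label partial hard sweeps mainly as linked, seldom as soft, however well centered, probably because they look like the margins of finished ones. You might wrongly attribute selection to the receptors' neighbors.

Experience elsewhere is mixed, so first test your model on simulated partial sweeps. If it misplaces them, train nine classes, adding partial hard and partial soft sweeps with their linked counterparts, at final frequencies from 0.20 to 0.99. Use a held-out confusion matrix to see whether most partial hard sweeps are recovered while the original classes keep their accuracy.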